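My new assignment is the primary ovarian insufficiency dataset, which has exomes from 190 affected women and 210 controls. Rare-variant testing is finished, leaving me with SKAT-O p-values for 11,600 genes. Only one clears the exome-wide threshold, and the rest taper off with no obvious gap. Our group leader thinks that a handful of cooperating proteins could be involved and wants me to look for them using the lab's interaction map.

With 400 women, I should expect real genes among the near misses. HotNet2 can pick out the connected ones, but it will hardly ever recover a gene I leave unheated. My main decision is therefore where to end the list.

A false discovery rate of 0.05 would starve it, and it might not even run. A local FDR inflection is too erratic. A generous top 100 could return mostly noise.

I'll rank the p-values and calculate q(i) as the minimum of 11,600 × p(j)/j for j ≥ i. Mapped genes with q < 0.5 go in. I probably won't reach 20 that way, and if I don't, I'll take the 20 best mapped genes whatever their significance. Each gets −log p as heat, with zero elsewhere.

I'll present all four δ thresholds, flag recurring genes, and mention our strong hit separately if it is isolated. A sizable share of members could still be false, so each needs inspection. Since the rule has only simulation behind it, I'll also repeat the full analysis, selection included, with scrambled labels.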